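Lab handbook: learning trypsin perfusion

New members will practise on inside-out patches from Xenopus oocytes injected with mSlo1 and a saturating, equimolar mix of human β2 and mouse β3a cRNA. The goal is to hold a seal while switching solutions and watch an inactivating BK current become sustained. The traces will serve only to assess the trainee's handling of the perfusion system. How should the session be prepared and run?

Currents from oocytes given both human β2 and mouse β3a reflect much less β3a than was injected, because β2 has about a sixfold advantage per unit of cRNA. That matters when recordings are used to infer composition or assembly. This exercise needs only inactivation that trypsin can remove, and both subunits provide it.

1. Inject the equimolar mix as written. A saturating dose supplies inactivating channels whichever subunit fills the sites.
2. Prime the lines and clear any bubbles, since they can destroy a patch.
3. Excise a patch and record several depolarizing steps, so that you have a stable inactivating baseline. A current resembling β2 alone is suitable.
4. Apply trypsin for a timed interval, wash, and record again. Growth of the sustained current shows that enzyme is reaching the patch.
5. Repeat until inactivation disappears, which gives practice at holding the seal through many switches.
6. Flush the chamber, so that leftover enzyme does not digest the next patch early.

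Keep using the equimolar mix for all training sessions.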